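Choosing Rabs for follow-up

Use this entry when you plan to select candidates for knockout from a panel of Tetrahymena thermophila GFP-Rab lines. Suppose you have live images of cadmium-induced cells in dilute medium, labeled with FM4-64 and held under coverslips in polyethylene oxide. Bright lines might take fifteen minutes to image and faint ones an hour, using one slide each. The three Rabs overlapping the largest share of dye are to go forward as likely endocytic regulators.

The lines differ in time spent under the coverslip, which could affect their ranking. Mounted cells can develop apparent multivesicular phagosomes rich in FM4-64. Qualitative evidence indicates that these become more widespread with time, notably in polyethylene oxide.

1. Review the dye images alongside slide ages. These bodies can be misread as endosomes, lowering the score of a Rab they lack and potentially promoting one they carry.

2. Mount half of a labeled culture and keep half swimming. Score 30–50 cells each on aging and fresh mounts at about 10, 30 and 60 minutes to isolate the effect of slide age. If the bodies are equally common, check unlabeled, uninduced and polymer-free cells before declaring an artifact.

3. If only aging mounts accumulate them, first try reimaging early with frequent slide changes, which avoids rejecting cells.

4. As a fallback, select cells with few or none, using a predefined rule with GFP concealed and rejections recorded. Improved accuracy is unproven, so rank with and without exclusions.

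5. Advance candidates whose standing holds, and reimage the others on young slides before committing to knockouts.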